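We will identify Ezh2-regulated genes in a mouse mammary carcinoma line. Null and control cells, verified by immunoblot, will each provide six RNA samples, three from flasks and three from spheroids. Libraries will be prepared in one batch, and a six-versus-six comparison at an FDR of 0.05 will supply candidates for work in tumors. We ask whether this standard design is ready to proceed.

The design treats samples from two environments as replicates of one response. Yet the genes released by losing a chromatin regulator can differ between environments, and averaging then dilutes some effects and cancels opposing ones. Pooling flasks with spheroids could bury the candidates that matter in tumors, while promoting others that respond only on plastic.

I can't say that mammary cells behave so, but mouse lung adenocarcinoma does. There, Ezh2 loss derepresses Hox genes only in monolayers. Tumoroids keep them silent, probably through surviving H3K27me3, and share with tumors a rise in lineage genes such as Foxp2.

Please revise the analysis before proceeding. Compute null versus control separately for flasks and spheroids, and examine unfiltered Hox counts in each. Add sorted tumor cells if possible, and map H3K27me3 in the spheroids. Then favour genes that rise in both spheroids and tumors, and whose peaks disappear or fall at least twofold.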